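How can something plentiful fail to register?

Astrocytes, support cells of the brain, are often counted by staining the protein S100B. This works well at the middle of the mouse corpus callosum, but towards its sides many astrocytes lack the marker and go uncounted.

Mass spectrometry searches find peptides linked to RNA by looking for listed RNA remnants. A list allowing one phosphate per nucleotide can miss the commonest remnant, which has two, possibly through breakdown of a longer piece. Each method demands a feature that only some targets have.

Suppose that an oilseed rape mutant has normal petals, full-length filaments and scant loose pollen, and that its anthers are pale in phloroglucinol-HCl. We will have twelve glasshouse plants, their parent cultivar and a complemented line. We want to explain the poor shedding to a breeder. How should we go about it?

The only evidence about the wall depends on a single feature, and material lacking that feature will be overlooked.

- **The totals** are astrocytes, linked peptides and lignin.
- **The features** are S100B, a listed mass and coniferaldehyde residues.
- **The errors** are too few cells, too few matches and, possibly, too little lignin, suggesting anthers that cannot open.

In Arabidopsis, almost unstained anthers can keep their lignin autofluorescence, probably reflecting altered composition, and open normally while pollen aborts within. That gives grounds for a check in rape. Unlike the parallels, this problem needs more than broader detection, since no lignin measurement shows whether an anther opens.

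Withhold "likely impairs dehiscence", whatever the complemented line does. In at least three plants per genotype, section anthers from late bud to open flower, and Alexander-stain undisturbed anthers. Report failed dehiscence only for late or absent opening with pollen inside. If opening is timely and the grains have collapsed, report pollen abortion.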